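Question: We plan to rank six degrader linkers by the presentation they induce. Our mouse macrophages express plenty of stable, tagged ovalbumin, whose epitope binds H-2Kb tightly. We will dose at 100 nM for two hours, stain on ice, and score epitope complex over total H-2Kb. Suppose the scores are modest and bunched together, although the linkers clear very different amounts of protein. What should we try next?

Best answer: Look at the bottom of your fraction, which comes from the same process as the top. When both halves of a ratio change, the quotient shows only their mismatch. Calcium imagers meet this with Fura-2, whose two signals can fade at different rates and so bend a ratio that was supposed to cancel fading.

Your best linkers may raise total H-2Kb most, and so take the largest penalty. You could end up calling unequal compounds equivalent.

Rapidly degrading an abundant antigen can put additional H-2Kb on the surface, probably because the molecules are short of peptides. Evidence is limited to one macrophage line, so plot your two stains separately. Then repeat each linker and vehicle with parental cells included, and stain H-2Db, which does not present this epitope. Rank on complex fluorescence minus parental background. Keep linkers that raise only H-2Kb, and only in ovalbumin cells, and investigate any that raise class I in parental cells.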